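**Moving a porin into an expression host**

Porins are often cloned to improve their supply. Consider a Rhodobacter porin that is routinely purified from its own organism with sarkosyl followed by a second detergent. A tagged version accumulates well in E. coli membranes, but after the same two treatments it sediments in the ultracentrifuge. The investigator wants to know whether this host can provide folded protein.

Before blaming misfolding, try extracting total membranes directly. Sarkosyl can make a recombinant porin resistant to detergents that would otherwise dissolve it, however well the protocol performs in the native host. Apply 5% Elugent or 1% SB3-14 to membrane portions with and without the pretreatment, and blot matched amounts of every fraction, including the sarkosyl wash. The effect is sparsely documented, so retain sarkosyl if recovery is good. Check subsequent steps before choosing a detergent, because SB3-14 can stop TEV protease from removing the tag. Assess folding after purification.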